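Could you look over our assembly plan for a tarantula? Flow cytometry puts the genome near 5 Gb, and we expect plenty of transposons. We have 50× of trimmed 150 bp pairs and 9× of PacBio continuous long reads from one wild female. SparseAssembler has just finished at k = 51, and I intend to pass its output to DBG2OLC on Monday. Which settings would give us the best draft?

A draft made from that whole output could be needlessly short and fragmented. DBG2OLC overlaps long reads through the contigs they share, so collapsed repeats connect unrelated loci, while erroneous and tiny contigs add noise. Choose the contigs before tuning anything.

1. Plot contig depth against length and find where the long contigs gather. Your k-mer depth should be near 50 × (150 − 51 + 1)/150, or 33, but trust the plot.
2. If it agrees, retain depths of about 17 to 50 and lengths above 300 bp. A wild spider may have real half-depth contigs from heterozygosity, so try a lower floor too.
3. Accept losing most contigs and perhaps two fifths of their bases. That sequence can return through the long reads.
4. Assemble with reads of at least 1 kb and `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`.
5. Repeat identically with all contigs, since the benefit has not been established across species.

Compare N50 and total length together. Misjoins and duplication can inflate them, so also check BUSCO recovery and short-read mapping.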